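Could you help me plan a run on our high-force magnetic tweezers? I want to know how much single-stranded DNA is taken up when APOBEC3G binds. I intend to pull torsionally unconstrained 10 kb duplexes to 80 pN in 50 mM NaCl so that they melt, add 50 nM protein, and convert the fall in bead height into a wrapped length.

Get rid of the complementary strand first, because melting leaves it attached. In optical tweezers at your force and salt, its presence makes APOBEC3G shortening about ten times larger, and I would expect the same risk with magnets.

Anchor one strand at both ends, hold it at 50 pN, and let the exonuclease activity of T7 DNA polymerase digest its partner. Restore your buffer and confirm that the overstretching plateau is gone. Then measure bead height at 80 pN before and after adding protein, and use only that difference to estimate wrapping.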